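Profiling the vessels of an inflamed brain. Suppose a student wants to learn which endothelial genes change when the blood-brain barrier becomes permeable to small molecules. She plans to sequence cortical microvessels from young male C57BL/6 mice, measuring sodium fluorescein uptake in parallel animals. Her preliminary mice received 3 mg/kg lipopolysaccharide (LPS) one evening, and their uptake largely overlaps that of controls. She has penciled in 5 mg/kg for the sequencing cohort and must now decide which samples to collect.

The expression profile can describe a leaky barrier only if the treatment reliably produces one in animals that live until collection. With one injection, no dose may satisfy both conditions. At 3 mg/kg she risks profiling inflammation without leak, while at 5 mg/kg deaths may leave her with an unrepresentative set of survivors.

She should instead give 2 mg/kg intraperitoneally on each of two consecutive days, one hour into the dark phase of a 12-hour light/dark cycle. Both doses should come from one O55:B5 lot and be based on starting weight. Mortality is typically negligible, although humane endpoints still need monitoring.

Vessels are collected 24 hours after the second injection. At that time, parallel mice receive fluorescein, followed 45 minutes later by anesthesia, serum collection and perfusion. Their uptake, in µL/g, is tracer per gram of cortex divided by tracer per microliter of serum.

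Support for this schedule is limited, and laboratories disagree. Before paying for libraries, she should verify in a small cohort that treated mice survive and show higher uptake than time-matched vehicle controls.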